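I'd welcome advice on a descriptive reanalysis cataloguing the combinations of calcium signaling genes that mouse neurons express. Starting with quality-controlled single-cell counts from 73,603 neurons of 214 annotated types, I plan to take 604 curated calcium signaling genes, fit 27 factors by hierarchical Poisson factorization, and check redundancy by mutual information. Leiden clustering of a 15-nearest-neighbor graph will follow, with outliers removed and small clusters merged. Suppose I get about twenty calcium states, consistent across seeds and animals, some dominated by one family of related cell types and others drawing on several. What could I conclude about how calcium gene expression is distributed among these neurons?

I find it useful to picture what each neuron went through before it became a column of counts. If it was dissociated alive, it lost its processes, took in calcium and waited in suspension, perhaps inducing Fos and other immediate early genes over tens of minutes. Could the states be records of that injury? For that, handling would have to reshape much of a 604-gene profile. Most transcripts for channels, pumps, buffers and receptors turn over across hours, and their differences between neuronal types are large and established long before dissection. The cell's calcium concentration changes at once, while most of its calcium gene repertoire persists. I would look for a factor dominated by immediate early genes, but I would not expect it to explain twenty states.

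I also wonder whether any 604 similarly expressed genes would give comparable clusters. They might well, since neuronal identity is reflected across much of the transcriptome. That would matter if I claimed that calcium genes are unusually informative or form an organising system independent of cell type, and I would then need expression-matched random sets. A catalogue makes neither claim. A family's characteristic combination of channels and buffers is still its combination, even if other genes distinguish that family equally well.

I would therefore conclude that calcium signaling genes are expressed in recurring, reproducible combinations, which at this resolution summarise 214 neuronal types as about twenty profiles. Some profiles are largely characteristic of one family of related types, while others are shared across families, so neurons of different identities can have broadly similar calcium gene repertoires. I would report each state's defining genes and cell type composition, noting that the exact number depends on the clustering and merging choices, and that the states describe RNA expression, with calcium dynamics left unmeasured.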